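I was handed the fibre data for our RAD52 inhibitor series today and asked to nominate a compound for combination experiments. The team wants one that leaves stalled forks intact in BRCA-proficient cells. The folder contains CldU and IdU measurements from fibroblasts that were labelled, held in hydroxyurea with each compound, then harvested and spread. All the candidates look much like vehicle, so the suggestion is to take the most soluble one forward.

My choice depends on whether those long tracts really are intact. The antibody needs only one labelled strand. If MRE11 removes the other from a reversed fork, a damaging compound could look just like vehicle. I can't clear any candidate yet.

I'll repeat the stall for vehicle and each compound, with and without 50 µM mirin, and keep unstalled controls. After permeabilising the cells, I'll give half the dishes 20 U/mL S1 nuclease for 30 minutes at 37°C and the rest buffer, then spread them. S1 should remove any unpaired survivor and make the loss measurable.

I'll compare IdU lengths in dual-labelled fibres with equally digested vehicle. A compound gets flagged if shortening appears only with S1 and mirin prevents it. Since S1 also cuts gaps, I'll check for exposed nascent DNA by non-denaturing staining after a 20-minute IdU pulse. Neutral comets will tell me whether I'm sampling before breaks form.

The fibre evidence for this RAD52 effect is thin, so I need independent repeats in our cells. Solubility can then decide among any compounds that pass.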